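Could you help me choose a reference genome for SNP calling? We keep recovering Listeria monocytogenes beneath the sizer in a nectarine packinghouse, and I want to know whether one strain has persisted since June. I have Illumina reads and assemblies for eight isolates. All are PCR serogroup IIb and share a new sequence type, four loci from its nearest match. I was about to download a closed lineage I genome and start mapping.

Establish the lineage before choosing. Your isolates could be lineage III, which can be frequent in packinghouses and sometimes carries the IIb marker ORF2819. A reference from the wrong lineage would lose coverage and could distort your SNP counts.

1. Call core-genome MLST alleles for your assemblies and references representing all four lineages.
2. Make a neighbor-joining tree from the allele differences.
3. Accept the lineage they clearly group with, regardless of serogroup. It may still be I.
4. Map to a close genome within that lineage, or to your own best assembly.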